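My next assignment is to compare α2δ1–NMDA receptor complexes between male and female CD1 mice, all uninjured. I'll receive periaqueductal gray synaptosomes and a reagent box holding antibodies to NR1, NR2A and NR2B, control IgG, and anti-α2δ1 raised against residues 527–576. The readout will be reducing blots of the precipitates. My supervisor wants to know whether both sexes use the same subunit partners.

Comparing partner lists means trusting the empty lanes, and this α2δ1 antibody won't let me do that. In males it gives an NR2A band but barely registers the protein present with NR1 and NR2B. I don't know whether it does so in females, so either a match or a difference between the sexes could mislead me. Equal input bands wouldn't settle it.

I need C5105, against the first 15 residues of α2, on all six combinations of sex and bait, plus their IgG controls. I'll process males and females together, put them on the same gels, and measure unsaturated bands at about 150 kDa.

I'll also keep the bottom of each membrane for HPA008621, since the δ1 chain runs separately after reduction and gives me a confirmation. An N-terminal band with no δ1 will need verifying before I count it.

So I'll order those two antibodies first, then draw up each sex's partner list from N-terminal signals above IgG and compare those lists.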